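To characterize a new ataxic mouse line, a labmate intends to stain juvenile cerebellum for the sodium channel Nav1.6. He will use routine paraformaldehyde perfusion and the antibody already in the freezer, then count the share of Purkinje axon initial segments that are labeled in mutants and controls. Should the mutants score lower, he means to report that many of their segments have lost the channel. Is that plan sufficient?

I would ask for more before he writes "lost." A mutant shortfall in paraformaldehyde-fixed cerebellum can vanish under another protocol, with nearly every Purkinje segment positive in both groups. One suspicion would be a hidden epitope or a feeble antibody, though I'd also wonder whether the mutants carry less channel and slip below what a weak stain can show. His count cannot tell these apart.

He should prepare both paraformaldehyde- and glyoxal-fixed tissue, with at least three mice per genotype for each, and stain it with his antibody and a second one against Nav1.6. Glyoxal with the new antibody would be my first try for better detection.

For that arm, he can perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, then postfix in it overnight. The tissue spends one night in 10% sucrose and another in 30% before being frozen and cut at 20 µm. Sections are rehydrated in 0.05 M phosphate buffer and blocked for at least two hours in 0.1 M phosphate buffer with 10% normal goat serum and 0.3% Triton X-100. Primaries stay on overnight at room temperature and secondaries for two hours, each followed by three ten-minute washes.

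He needs one landmark throughout. Ankyrin-G can crowd the granule layer, so he might use Kv1.2, which marks the basket cell pinceau around each Purkinje segment by postnatal day 17. He must first confirm that both genotypes have pinceaux, and otherwise use ankyrin-G.

Blind to genotype, he should score each animal's positive fraction and its segment intensity in unsaturated images. Matching fractions with dimmer mutants should be reported as reduced signal. Matching fractions alone prove neither equal amounts nor normal function, and a functional claim needs sodium current recordings.

He should add the comparison and accept a lower fraction only if it survives a second protocol that labels nearly all control segments.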